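Living cells react to being handled, and their reactions are easily mistaken for their character.

Researchers who record electrical currents from an engineered human line called BeHAPe can watch this happen. Pipetting or fresh medium raises blisters on the cell membrane, making it hard to seal an electrode against it. The fragility probably comes from an unintended mutation.

In yeast bearing a force-sensitive adhesive protein, the change is harder to spot. Merely centrifuging and resuspending them strengthens their grip, probably by clustering the protein. Both kinds of cell reach the assay already changed by an everyday chore.

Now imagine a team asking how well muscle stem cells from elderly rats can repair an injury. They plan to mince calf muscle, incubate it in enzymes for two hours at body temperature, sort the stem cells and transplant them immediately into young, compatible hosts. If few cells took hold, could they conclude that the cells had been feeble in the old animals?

Between donor and host lies another everyday chore, and a long one. Digestion stands where pipetting and spinning stood, although the molecular response needn't be the same. As with the blistered cells, the likely result is lost performance, and age could be blamed for harm done that morning.

In mice, digestion turns on two stress enzymes, p38 and JNK, which reduce the stem cells' survival and engraftment with no time in culture at all. For rats this is a suspicion to test. The team should block both enzymes through sorting, using 10 µM SB202190 and 2.5 µM SP600125 (a tenth as much at harvest and in washes), and digest for about 40 minutes, putting freed cells on ice midway. They should run this beside the original method, with young and old donors. Better grafts from protected cells would show that some of the feebleness was made at the bench.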